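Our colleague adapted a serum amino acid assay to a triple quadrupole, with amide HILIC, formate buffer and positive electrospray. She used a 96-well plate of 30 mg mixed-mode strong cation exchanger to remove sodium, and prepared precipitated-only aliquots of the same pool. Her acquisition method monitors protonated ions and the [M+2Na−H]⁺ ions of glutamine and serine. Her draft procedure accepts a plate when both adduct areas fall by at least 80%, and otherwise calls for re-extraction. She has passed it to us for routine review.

The acceptance rule needs replacing, because it could fail good plates. Serum carries the same sodium load as plasma, and neither the plate format nor the analyser changes what that does in the spray. An adduct's area reflects recovery × ionization efficiency × adduct fraction. For polar amino acids emerging after sodium, removal of over 90% can improve efficiency enough to push the area up. Her two markers are likely to belong to that group. Declines are expected only for early, less polar compounds such as leucine, with valine possibly unchanged.

We recommend these revisions.

1. Monitor the sodium formate cluster at m/z 226.95. Base plate acceptance on its reduction, and note where each analyte elutes relative to it.
2. Standardize the extraction. Mix 100 µL of serum with 300 µL of cold acetonitrile, pass the supernatant through a conditioned well and collect the flow-through.
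3. Follow with 500 µL of methanol and 500 µL of 1:1 methanol and water, both with 0.0125% ammonium hydroxide. Avoid concentrated ammonium buffer, which releases sodium.
4. Dry the three fractions together and take them up in 100 µL of 90% acetonitrile.
5. Report absolute adduct and protonated areas separately against the precipitated-only aliquots. A larger glutamine adduct alongside a much smaller cluster is consistent with success.
6. Test the suppression explanation, which is plausible but thinly supported. With labelled analytes infused post-column, inject both extracts and solvent, and graph 100 × (extract signal / blank signal) − 100 for each ion. Check whether the desalted trace is less negative at the relevant retention times.
7. Demonstrate linearity over eight spiked levels, with at least five inside ±15% of nominal, watching for adduct saturation.
8. Include a blank well for plasticizers, and check recovery of arginine and any other cationic targets.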